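With only a few parts per million of water in the carrier gas, a normally soft plasma ion source can break small ketones almost completely. Protonated nitrogen probably replaces water clusters as the proton donor and delivers too much energy. The detected fragments are made by the measurement.

In synthesis, hydrochloric acid used to unmask a phenol can also strip bromine from a very electron-rich ring, or replace it with chlorine, probably by reversing bromination. In each case, a trusted step does extra chemistry on a vulnerable molecule.

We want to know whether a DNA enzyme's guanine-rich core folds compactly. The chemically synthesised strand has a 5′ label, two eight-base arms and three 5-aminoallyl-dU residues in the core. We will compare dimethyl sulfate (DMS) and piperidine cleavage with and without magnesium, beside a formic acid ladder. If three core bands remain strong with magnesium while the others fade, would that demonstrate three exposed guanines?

This interpretation identifies products by what a treatment normally does, although the substrate is atypical. Wherever another group can react, its products may be counted among the expected ones.

- The source and the acid correspond to the cleavage treatment.
- The ketone and the ring correspond to aminoallyl-dU.
- The fragments and the chloride correspond to possible non-guanine bands.

Mistaking such bands for guanines would make the core seem more open than it is.

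The result alone would not demonstrate exposure. In enzymatically prepared DNA, aminoallyl-dU is cleaved after either DMS or formic acid treatment followed by piperidine. Evidence is sparse, and the mechanism is unknown, so there is no established equivalent of changing the gas or acid. This synthetic strand probably cleaves too. Read its ladder as A, G and aminoallyl-dU, and its DMS lanes as G and aminoallyl-dU. Check against a thymine-containing copy without magnesium, which should lack any modification bands, and judge folding only from confirmed guanines.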